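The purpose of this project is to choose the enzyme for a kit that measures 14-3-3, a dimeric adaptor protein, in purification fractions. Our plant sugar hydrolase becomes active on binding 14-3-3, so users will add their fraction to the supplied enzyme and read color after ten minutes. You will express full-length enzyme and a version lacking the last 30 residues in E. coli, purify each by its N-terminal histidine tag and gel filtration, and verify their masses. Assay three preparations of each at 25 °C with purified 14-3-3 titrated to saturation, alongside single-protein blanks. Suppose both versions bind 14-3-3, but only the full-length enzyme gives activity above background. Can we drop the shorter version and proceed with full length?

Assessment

Color after ten minutes tells us that product has formed, and for the kit we need that product to reflect hydrolase switched on by 14-3-3. A bacterial sugar hydrolase carried through purification could also produce color, as could something in the 14-3-3 stock. Either would show up in the corresponding single-protein blank, however, as would any basal activity of our own enzyme. A signal that exceeds those blanks when the proteins are combined, across three preparations, is good evidence of activation.

Expression in E. coli deserves a thought, because 14-3-3 usually recognizes phosphorylated partners and bacteria generally do not supply those modifications. Had both versions failed, that would be a serious candidate explanation. In the outcome we are supposing, though, both bind and the full-length enzyme responds, so the material works as we actually make it.

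The less certain step is whether the shorter version has had a fair test. Weaker binding could hide its response at a single 14-3-3 concentration, but we are titrating to saturation. Unintended cleavage would appear in the mass check, and gel filtration separates out gross aggregates. The tag is also at the same end of both proteins, leaving the deletion as the only designed difference.

We still would not know why the shorter version binds without responding. The last 30 residues might transmit activation, support assembly or be needed for a properly folded active site. Distinguishing these would matter if we were claiming a mechanism, but each leaves us with a reagent that gives no usable signal. Even a slow response that emerged after hours would not serve a ten-minute kit. Binding alone offers users nothing to read, so none of these explanations changes the choice.

We can drop the shorter version and proceed with full length. The comparison directly tests the property we are selecting for, and with that result in all three preparations, we can be quite sure of the decision.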